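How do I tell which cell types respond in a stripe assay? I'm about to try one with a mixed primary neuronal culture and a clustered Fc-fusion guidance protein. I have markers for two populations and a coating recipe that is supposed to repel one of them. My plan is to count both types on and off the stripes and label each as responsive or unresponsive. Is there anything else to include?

Include higher coatings, because an even spread doesn't prove unresponsiveness. In embryonic mouse forebrain cultures, EphB1-Fc at 10 µg/mL with 30 µg/mL clustering antibody repels presumptive interneurons and leaves striatal neurons even. At 50 µg/mL with 80 µg/mL, striatal neurons accumulate on the stripes.

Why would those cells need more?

That isn't settled. They detect the lower coating, since their phosphorylated Src is lower on the stripes. Their accumulation requires low Src-family activity, since a Src activator abolishes it. Possibly only the higher coating lowers activity enough to halt them, but selective adhesion remains an alternative.

The pattern isn't established for other cues or cells, so try your own dose series, raising protein and antibody together without assuming fivefold is enough. Match an Fc-only control to each level in molarity and antibody, and keep area-corrected counts separate by population.

If cells stay even, report no preference at those doses and compare downstream signalling on and off stripes. If controls shift, suspect an artefact. If only a higher coating reveals a preference and controls stay even, use it.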